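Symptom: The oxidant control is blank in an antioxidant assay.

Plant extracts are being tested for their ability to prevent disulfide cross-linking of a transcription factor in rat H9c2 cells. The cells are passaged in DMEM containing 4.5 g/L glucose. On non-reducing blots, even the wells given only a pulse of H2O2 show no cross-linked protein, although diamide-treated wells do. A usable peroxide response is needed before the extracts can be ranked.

The usual fix is to deliver peroxide in buffer to avoid scavengers, but this overlooks the cells' own reducing capacity. Growth in high glucose probably supplies enough NADPH to erase some disulfides almost immediately. Instead, use DMEM with 1 g/L glucose for both the preceding culture and the pulse. Pilot adaptation periods from one night to several days. This remedy has only limited support, from p53 in human cells, so check it against your current medium, with untreated wells for each. Rank the extracts once peroxide gives clear, reducible bands.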